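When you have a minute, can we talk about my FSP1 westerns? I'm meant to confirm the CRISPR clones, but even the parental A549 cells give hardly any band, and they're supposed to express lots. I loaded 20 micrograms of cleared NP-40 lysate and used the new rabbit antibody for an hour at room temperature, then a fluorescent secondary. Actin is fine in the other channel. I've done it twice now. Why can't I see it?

My best bet is the new antibody or its short incubation, though FSP1 is membrane associated and could also be in your discarded pellet.

1. Check that the antibody targets AIFM2 (about 41 kDa), because S100A4 is also called FSP1. Look up the immunogen too. FSP1 is myristoylated, which may hide it from an antibody against an N-terminal peptide, even one that omits the modified glycine.
2. Load 40 micrograms and incubate overnight at 4 °C at the strongest recommended concentration.
3. On that gel, compare NP-40 supernatant, pellet and cells lysed directly in SDS. If the pellet has the signal, switch to SDS lysis.
4. Test your secondary with a trusted rabbit primary, since actin only validates the other channel.

If it's still faint, try chemiluminescence or a knockout-validated antibody against an epitope away from the myristoylated N terminus. Meanwhile, sequence the clones, and don't score them by western until the parental band is clear.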